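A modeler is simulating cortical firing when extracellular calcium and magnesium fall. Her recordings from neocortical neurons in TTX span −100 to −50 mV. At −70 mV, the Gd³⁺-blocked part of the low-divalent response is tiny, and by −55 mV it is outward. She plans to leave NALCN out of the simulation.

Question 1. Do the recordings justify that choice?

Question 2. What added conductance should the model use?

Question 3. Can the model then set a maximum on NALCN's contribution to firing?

Answer 1. The response is outward at −55 mV, where NALCN, reversing near 0 mV, must be inward. An opposing Gd³⁺-sensitive current is masking it near rest, so omission is unjustified.

Answer 2. She should take the blocked response D at −100 mV, where contamination appears minimal, and check that D/V plateaus there. Then g = D(−100)/(−100 mV), giving 0.7 × D(−100) at rest.

Answer 3. It cannot. This rough value assumes ohmic NALCN. Hyperpolarization can reduce its conductance in cell lines, so she should also simulate conductances about threefold larger.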